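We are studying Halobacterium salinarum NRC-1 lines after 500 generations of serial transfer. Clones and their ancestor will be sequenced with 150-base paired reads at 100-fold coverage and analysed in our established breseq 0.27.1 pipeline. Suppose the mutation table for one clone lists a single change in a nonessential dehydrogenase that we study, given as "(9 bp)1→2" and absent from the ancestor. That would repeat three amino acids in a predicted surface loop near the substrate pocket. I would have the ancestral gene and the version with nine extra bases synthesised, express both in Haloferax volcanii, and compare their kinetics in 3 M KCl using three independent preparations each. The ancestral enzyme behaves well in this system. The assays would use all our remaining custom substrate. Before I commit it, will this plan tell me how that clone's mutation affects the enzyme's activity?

The expression side looks sound. Haloferax is a suitable host for a salt-adapted protein, 3 M KCl approximates the enzyme's native surroundings, and the ancestral version already behaves well. Three independent preparations should separate a substantial kinetic change from batch variation. All of that, though, tests the sequence you order, so how securely does the table establish the sequence in your clone?

At 100-fold coverage, random sequencing error is an unlikely source of the call, and its absence from the ancestor suggests that something really happened there. But the entry is an interpretation of short reads aligned to a reference. NRC-1 carries many active insertion sequences, which are a major source of its mutations, and many duplicate roughly eight to eleven bases of their target when they insert. Your nine bases could therefore be present twice with an entire element between the copies. Reads from inside that element would match its relatives elsewhere in the genome, and no 150-base read would cross it.

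Breseq can identify such insertions, but that depends on the repeat annotation and on resolving both junctions. A true tandem duplication would give individual reads containing both copies and unique gene sequence on either side. You may well have those reads, but so far you have only described the summary line, and a nine-base duplication in this organism deserves a closer look. Because the gene is nonessential, the clone's survival is no argument against its disruption.

If an element is there, the clone probably makes no functional dehydrogenase. You would spend your remaining substrate on a protein with three extra residues that never existed in your experiment, and could obtain perfectly reproducible kinetics suggesting a mild effect for what is really a knockout.

I cannot tell which allele you have, so hold the synthesis order. Amplify across the site from clone and ancestor, allowing enough extension time for a few extra kilobases, and sequence the products. If the clone has gained only those nine bases, your plan will answer the question.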